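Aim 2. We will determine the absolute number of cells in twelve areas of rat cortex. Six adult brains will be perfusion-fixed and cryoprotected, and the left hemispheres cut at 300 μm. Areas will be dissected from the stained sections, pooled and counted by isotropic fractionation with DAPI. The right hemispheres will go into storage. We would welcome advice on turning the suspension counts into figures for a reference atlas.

Review. This aim rebuilds a total from a great many separately handled pieces. Whenever material is processed that way, each operation can leave a trace behind, and since no operation puts any back, amounts too small to notice can add up to a large deficit.

Here the operations are slicing, trimming and carrying fragments to the homogenizer. I suspect that the atlas would understate cell numbers, and that its users would have no way to tell.

In fixed mouse cortex, sectioning and microdissection can leave the sum 25-30% below an intact count, with no washes and nothing visibly missing, probably through such accumulation. A multiplier near 1.4 suits that preparation, but a larger brain cut more thickly needs its own.

Please take the right hemispheres out of storage. Dissect each cortex whole and count it, matching the outer boundaries and the treatment of white matter to the left side, since any mismatch will pass for loss. For each rat, divide the intact total by the sum of its twelve areas, and multiply each area by that factor before averaging across animals. Check that the six factors are similar. Publish them alongside the raw counts, stating that the correction assumes symmetric hemispheres and equal proportional loss across areas and cell types.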